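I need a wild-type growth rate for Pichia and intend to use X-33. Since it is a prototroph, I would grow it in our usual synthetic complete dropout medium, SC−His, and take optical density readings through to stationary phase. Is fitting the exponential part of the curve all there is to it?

Density rises as cells build biomass, and in your medium they must make all their own histidine to do so. X-33 manages, but grows more slowly than when histidine is supplied, so your fit could undersell it.

Grow replicates of X-33 and its ancestor Y-11430, each with and without histidine. Sample frequently, and compare both the lags and the exponential slopes of ln(OD) against time. Keep histidine for X-33 unless it makes no difference. Because X-33 also carries over 70 inherited mutations, take the lineage's wild-type rate from Y-11430.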